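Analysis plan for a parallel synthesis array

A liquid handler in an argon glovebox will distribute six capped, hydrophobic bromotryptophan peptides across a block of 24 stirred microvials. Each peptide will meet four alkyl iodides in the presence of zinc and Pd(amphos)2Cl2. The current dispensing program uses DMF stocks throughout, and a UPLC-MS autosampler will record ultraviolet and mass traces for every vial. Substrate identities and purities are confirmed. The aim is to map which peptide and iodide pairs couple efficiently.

Solvent selection will precede the array. In neat DMF, poorly soluble peptides are prone to low conversion and extensive debromination, so the map could reflect solubility more than reactivity. Suspended stocks would also dispense unevenly. Hotter or more heavily dosed repeats would not reliably correct this.

**Solvent.** Each peptide will be inspected in anhydrous 3:2 DMF/DMSO at both stock and reaction concentrations. The coupling accepts DMSO, but neat DMSO is generally less productive than a DMF-rich blend. Because the preferred ratios are not broadly validated, pilot vials will compare 3:2 with 3:1. Peptide will be weighed directly into any vial whose stock would be cloudy, since some undissolved material does not rule out 3:1. All other additions will be counted in the final solvent ratio.

**Preparation.** Zinc will be stirred for about four minutes in 2% aqueous HCl and washed rapidly with water, ethanol, acetone and dry ether. It will be vacuum-dried for one hour at 100 °C, stored under argon and redried for 30 minutes before loading. Peptide solutions will receive 30 minutes of argon degassing.

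**Reaction.** Vials holding zinc (4.4 equivalents) and catalyst (10 mol%) will receive solvent, iodide (four equivalents) and peptide, in that order. After a five-minute purge, they will be sealed, stirred vigorously at 40 °C for 24–48 hours, cooled and centrifuged.

**Scoring.** The software will report product, remaining bromide and debrominated peptide, each as a share of their summed areas at 220 nm. The debrominated species will be identified at 78 Da below the bromine-79 substrate. A pass requires at least 80% product with less than 10% debromination. Conversion will not be used, because it includes this side reaction.

**Follow-up.** A peptide failing with every iodide will be checked for dissolution and moisture before being called unreactive. We expect 7-bromo substrates to lag and will flag methionine peptides as liable to debrominate. Hits will undergo reversed-phase HPLC purification and NMR analysis.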